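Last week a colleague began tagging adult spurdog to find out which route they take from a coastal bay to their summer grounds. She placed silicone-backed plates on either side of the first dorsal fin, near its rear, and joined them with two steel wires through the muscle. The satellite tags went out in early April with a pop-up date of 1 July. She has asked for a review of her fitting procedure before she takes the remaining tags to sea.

The point to examine is whether the anchoring tissue suits the length of the deployment. The muscle at this site is thin, and wires gradually move through it, probably because the tag keeps pulling on them. After roughly six to seven months, the entire assembly can come away. For a track meant to last a year, the plates belong further forward, with the leading wire crossing the cartilaginous base of the first dorsal spine.

Her tags, however, will be carried from April to the start of July, which is about three months. That is comfortably within the period for which muscle attachments can be expected to hold. The tags are due to release well before wire movement would cost her any data, so she has no reason to alter the site or to doubt the animals already tagged.

The procedure is suitable as it stands. She should fit the remaining tags in the same way and analyse the routes as planned once the data arrive.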